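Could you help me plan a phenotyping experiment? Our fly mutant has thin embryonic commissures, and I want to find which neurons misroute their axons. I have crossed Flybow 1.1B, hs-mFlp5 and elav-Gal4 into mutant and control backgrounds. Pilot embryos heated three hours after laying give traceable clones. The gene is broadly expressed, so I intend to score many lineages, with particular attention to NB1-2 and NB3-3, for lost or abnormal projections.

Give each genotype two shock schedules, or your labeling could be mistaken for a phenotype. Switching appears to take place in neuroblasts after delamination, commonly after a first division. Your pilot timing should reach NB1-2, but it will seldom mark the late-delaminating NB3-3. Even normal NB1-2 clones may never include the early-born TB neuron.

1. Set up four sets of one-hour lays at 25°C, comprising early and late cohorts of both mutant and control.
2. Heat the early cohorts once at stages 5–8 (2.5–3.5 hours), and the late cohorts once at stage 11 (6–7 hours). Confirm stages by morphology in case the mutant develops slowly.
3. Begin with sealed agar plates in 37°C water for 28 minutes, then adjust until you can trace clones individually.
4. Move the plates to 14.5°C to restrain additional switching. Early cohorts need 16–18 hours there and then 5.5 hours at 25°C. Late cohorts need 20 hours and then 2 hours at 25°C. The final warming improves the signal.
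5. Acquire live stacks at stages 16–17. Assign identities from cluster location against the default GFP and from the axons that are labeled.
6. Compare genotypes within the same lineage and schedule, drawing NB1-2 from early cohorts and NB3-3 from late ones.
7. Check controls against dye-labeled lineages to establish which projections your labeling normally omits. Do not score those omissions as mutant defects. To ask whether TB is really lost, label single neuroectodermal cells with DiI.
8. Record yields by genotype, cohort and lineage. If a target is scarce, bring the shock nearer its delamination before concluding anything from its absence.

The proposed switching time has not been observed directly, and your mutation could alter delamination itself. Compare early and late yields in both backgrounds before committing to the full screen.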